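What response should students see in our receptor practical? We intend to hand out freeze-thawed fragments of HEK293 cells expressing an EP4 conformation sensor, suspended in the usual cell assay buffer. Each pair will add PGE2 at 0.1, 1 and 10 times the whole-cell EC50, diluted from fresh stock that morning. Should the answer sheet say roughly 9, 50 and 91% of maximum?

With fresh stock, degraded PGE2 is unlikely to trouble you. Notice, though, that you are predicting the behaviour of broken material from a number belonging to living cells. Even when a readout reports directly on a protein, that protein may bind differently once its environment is disturbed, moving the entire curve.

If your fragments shift tenfold to the right, students will get about 1, 9 and 50%. At 30-fold, their best response will be 25%, and they will probably blame their pipetting.

Prostanoid receptors can lose this much affinity in membranes, for unknown reasons and in matched buffer. Experience varies between labs, so try your batch before printing anything. Expect an EC50 10 to 30 times higher, and test eight half-log doses from 0.3 to 1,000 times the whole-cell value, beside intact cells. Once both curves level off, base the three class doses on the EC50 measured in fragments.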